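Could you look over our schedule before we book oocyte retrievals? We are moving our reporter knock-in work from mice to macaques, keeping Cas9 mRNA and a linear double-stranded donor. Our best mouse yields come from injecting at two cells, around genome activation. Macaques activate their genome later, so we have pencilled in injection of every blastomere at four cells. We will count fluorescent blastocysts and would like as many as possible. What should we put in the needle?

Your schedule matters most, so book the injections for the zygote stage. Following genome activation sounds sensible, but in cynomolgus embryos you should expect a steep drop at two cells and the poorest yield at four. Cleaving monkey embryos may lack the long G2 phase and open chromatin of mouse 2-cell embryos, although that explanation is untested.

I would load Cas9 mRNA and donor at 100 ng/µl each, plus sgRNA at 50 ng/µl. Give the donor arms of about 800 bases. To restrain competing end joining, knock down POLQ with 100 ng/µl CasRx mRNA and three or four guides, each at 50 ng/µl. Begin inspecting about six hours after sperm injection, and inject 1–3 pl when you see two pronuclei.

Give part of each retrieval control guides, for three rounds or more. Measure POLQ by quantitative RT-PCR, read both insertion junctions, and divide positive blastocysts by all embryos injected.

The timing advice has little support across loci. If you want to test four cells at yours, run sibling zygotes alongside.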